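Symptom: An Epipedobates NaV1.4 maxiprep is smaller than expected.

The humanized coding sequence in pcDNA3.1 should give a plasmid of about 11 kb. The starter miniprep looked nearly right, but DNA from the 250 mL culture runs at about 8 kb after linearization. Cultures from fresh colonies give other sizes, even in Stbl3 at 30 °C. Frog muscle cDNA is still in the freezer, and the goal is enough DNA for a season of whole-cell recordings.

Redesign the insert so that its bases differ from the native frog gene wherever the protein sequence allows. It is rearranging during bacterial growth, and you have already tried the inexpensive precautions. Humanizing codons serves expression and does not ensure stability, so another routine optimization is a poor bet.

Amplify the frozen cDNA and read the products directly to get a trustworthy starting sequence. At each residue, take the synonymous codon with the most mismatches to that sequence, using distance from the humanized insert as the tiebreaker. Then repair any new repeats, promoter-like motifs, extreme GC regions or rare-codon runs. Divide the bases still matching by the coding length, and keep this fraction as low as practical. Verify the translation and request synthesis exactly as submitted.

The approach has little testing behind it, and nobody has established how much divergence is enough. Check that the new plasmid withstands regrowth, and digest and completely sequence the maxiprep itself. Judge currents against mock transfections, since even intact DNA can express poorly.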